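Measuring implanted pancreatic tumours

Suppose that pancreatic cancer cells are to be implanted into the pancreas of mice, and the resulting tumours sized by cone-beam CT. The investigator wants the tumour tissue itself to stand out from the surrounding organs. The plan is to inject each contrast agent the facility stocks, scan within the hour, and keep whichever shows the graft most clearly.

A same-day screen could reject a useful agent. The liver agent Fenestra LC accumulates in the spontaneous primary pancreatic tumours of KPC mice, yet at one hour it shows vessels and leaves the tumour outline unclear. At 24 hours the tumour is patchily bright. That behaviour is established on SARRP cone-beam CT in the spontaneous model, so check it in grafts before depending on it.

Take a few mice with confirmed tumours and scan them without contrast. Give Fenestra LC intravenously, starting with the supplier's dose, and rescan 24 hours later. Look for an unevenly enhanced mass, using shape and position to tell it from the liver and spleen, which also brighten. Then excise each tumour and scan it beside liver, kidney and adjacent tissue. Judge the mass as a whole, since spontaneous tumour tissue ranges from as dim as kidney to as bright as liver.

If the enhancement matches the graft and separates it from its surroundings, adopt injection on the day before scanning and measure the entire mass, dim regions included.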